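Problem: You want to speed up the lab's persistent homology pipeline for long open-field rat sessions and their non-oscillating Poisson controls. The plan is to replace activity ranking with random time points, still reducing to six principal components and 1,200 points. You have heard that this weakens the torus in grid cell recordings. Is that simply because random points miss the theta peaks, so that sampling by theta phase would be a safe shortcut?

Random points do drastically weaken recorded tori, while sharpening plain Poisson ones. Shared oscillations control this reversal in simulations. In recordings, oscillation peaks are only a candidate cause, and non-rhythmic shared gain could also be responsible, so phase sampling may not work.

Action: Score H1 and H2 for one recording, its control and an oscillating simulation, using the 15,000 most active vectors and a few equally sized random draws. If conclusions differ beyond draw-to-draw scatter, begin by making both rules standard and look for speed elsewhere. Adopt the faster rule alone only if your conclusions hold.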